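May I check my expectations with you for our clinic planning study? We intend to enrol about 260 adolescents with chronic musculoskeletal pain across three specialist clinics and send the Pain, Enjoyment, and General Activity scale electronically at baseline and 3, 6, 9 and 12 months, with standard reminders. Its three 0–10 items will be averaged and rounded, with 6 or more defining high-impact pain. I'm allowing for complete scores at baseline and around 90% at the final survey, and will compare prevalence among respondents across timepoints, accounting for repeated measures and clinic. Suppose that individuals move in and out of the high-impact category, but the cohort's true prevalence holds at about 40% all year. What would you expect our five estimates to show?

If I imagine this study wrongly reporting a decline, my first suspect is that the worst-affected adolescents stopped answering. Adjusting for clinic and repeated measures would not necessarily reveal that, because it cannot see a flare in someone who skipped the survey.

How far could that move the estimate? You would have about 104 high-impact patients among 260, and 26 missing at the end. If 60% of those missing were high-impact, which is substantial selection, respondents would show about 38%. A five-point fall would require about 85% of them to be high-impact, and even all 26 would only bring you to 33%. Such extreme selection seems unlikely, since adolescents also skip surveys because they feel better or are busy. I would expect a bias of a point or two at most, against a standard error of roughly three points.

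I also wonder about regression to the mean, but you are not enrolling on a high score, and with stable true prevalence, movement out of the category is balanced by movement in. Rounding makes the effective threshold a total of 17 out of 30, but does so identically each time.

I would therefore expect all five estimates to sit near 40%, mostly between 36% and 44%, with no systematic trend. Each should have a 95% interval of roughly six points either side, somewhat wider if clinic clustering matters. Many individuals can change category beneath that flat line, so I would report those transitions alongside the prevalences.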